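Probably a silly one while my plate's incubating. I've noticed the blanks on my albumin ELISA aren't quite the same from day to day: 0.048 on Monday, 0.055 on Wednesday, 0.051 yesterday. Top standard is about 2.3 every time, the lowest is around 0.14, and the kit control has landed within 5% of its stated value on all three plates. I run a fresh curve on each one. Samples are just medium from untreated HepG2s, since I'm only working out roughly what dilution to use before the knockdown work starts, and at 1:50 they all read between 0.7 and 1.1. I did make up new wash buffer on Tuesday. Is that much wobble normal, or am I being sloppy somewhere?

That wobble is normal, and nothing here suggests sloppiness. Your blanks span just 0.007 absorbance units, your lowest standard sits well clear of them, and the kit control is consistently on target. A fresh curve on each plate takes care of shifts that small, so there's no reason to suspect the wash buffer.

The 1:50 dilution looks good for the knockdown work too. Even an 80% drop should still read above your lowest standard, provided you keep the cell number, medium volume and collection time similar.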